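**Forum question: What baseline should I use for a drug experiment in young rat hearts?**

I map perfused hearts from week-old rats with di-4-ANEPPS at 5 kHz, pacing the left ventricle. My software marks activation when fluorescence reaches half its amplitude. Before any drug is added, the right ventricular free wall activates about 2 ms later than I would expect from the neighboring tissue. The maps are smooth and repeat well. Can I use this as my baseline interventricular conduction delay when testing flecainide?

**Best answer**

Look at the minimally filtered upstrokes first. A thin right ventricular wall probably lets septal fluorescence through. If the septum activates later, the trace rises quickly and then creeps upward. That extra amplitude pushes the halfway crossing later on every beat, so repeatability does not rule out artifact.

Label each site as a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Check whether the last class covers your late region.

Then retime every site at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and confirm that the peak lies on the initial fast phase. Map half-amplitude time minus derivative time, and recalculate your delay.

In mice paced this way, the artifact is roughly 2 ms, and retiming removes about half. Those estimates have limited support and may differ in rat pups, so don't subtract them. Check against the steepest downstroke of unipolar electrograms. Until then, if the upstrokes have two phases, report both timings without calling the lag a conduction delay.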